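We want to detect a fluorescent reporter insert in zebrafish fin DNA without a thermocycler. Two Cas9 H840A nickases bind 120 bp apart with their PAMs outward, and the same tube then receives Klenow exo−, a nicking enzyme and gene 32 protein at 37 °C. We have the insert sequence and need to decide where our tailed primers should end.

Extend each primer inward beyond its protospacer until that 3′ overhang, scored alone by nearest-neighbor calculation, melts above 50 °C.

To see why, follow primer A's product. Klenow apparently cannot push off the Cas9 at site B, so the strand ends before B's flap sequence. Primer B's usable pairing therefore equals its target-binding length minus about 16 flap bases, leaving just the overhang. Gene 32 protein weakens even that. A high overall Tm thus cannot ensure exponential growth, and tuning the flap segment achieves little. The cutoff is empirical, so vary the overhang length if conditions differ.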